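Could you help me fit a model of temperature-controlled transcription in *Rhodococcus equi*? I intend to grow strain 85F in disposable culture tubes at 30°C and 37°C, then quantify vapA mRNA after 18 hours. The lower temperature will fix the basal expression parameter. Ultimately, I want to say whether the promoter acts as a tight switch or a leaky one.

Secure the basal measurement before fitting anything. Some plastics activate vapA at 30°C, and your model would interpret that as promoter leak. A strongly inducing polypropylene lot inflates the baseline about 70-fold, making a roughly 200-fold switch look like a threefold one.

Use glass for the 30°C starter and both sets of cultures. Admit a disposable lot only once three or more of its tubes match three glass tubes for vapA mRNA at 30°C, using a common starter and a 37°C glass positive control. Estimate your basal parameter from the 30°C glass cultures.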